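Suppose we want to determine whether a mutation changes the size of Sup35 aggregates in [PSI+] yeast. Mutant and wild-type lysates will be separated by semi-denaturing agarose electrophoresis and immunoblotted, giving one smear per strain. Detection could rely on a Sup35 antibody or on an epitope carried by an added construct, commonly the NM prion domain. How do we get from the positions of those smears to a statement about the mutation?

Each smear records a population of polymers shaped by subunit addition and chaperone-driven fragmentation. A tracer becomes visible in that smear by joining the polymers, so it can also influence them.

Let D be the mutant-minus-wild-type size difference without a tracer. With tracers, we observe:

D(observed) = D + T(mutant) − T(wild type)

Here T is the tracer's effect in each strain. The observation equals D only if the two effects are equal, and matching the tracer to each allele does not ensure that. For deletion 98–111 in strong [PSI+] 74-D694 yeast, D is small and positive, but single-copy NM-HA brings the observed difference to about zero. For R2E1, the difference survives.

Why the cancellation occurs is unsettled. The deletion fragment does bind more chaperones than its full-length counterpart, which might offset poor fragmentation. Alternatively, shorter subunits might directly change polymer mass, packing or growth. Both explanations lead to the same procedure.

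1. Obtain D directly, using anti-Sup35 on tracer-free strains at matched Sup35 levels. This anchors every size claim.

2. If D is small, seek separate evidence of a defect. Grow those strains for 12 hours in 3 mM guanidine hydrochloride, wash, and count heritable seeds during recovery.

3. When a tag is needed, integrate allele-matched, full-length Sup35 with three HA epitopes between M and C. This preserves the deletion's shift, but confirm that your extra copy reproduces D.

4. To assess a fragment, run both alleles with and without it on one anti-Sup35 blot, repeating with independent cultures. Retain it for sizing only if a reproducible, nonzero D keeps its sign and approximate magnitude. This neither identifies a mechanism nor validates binding measurements.

For a new mutant, therefore, measure D first and default to the full-length tag.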